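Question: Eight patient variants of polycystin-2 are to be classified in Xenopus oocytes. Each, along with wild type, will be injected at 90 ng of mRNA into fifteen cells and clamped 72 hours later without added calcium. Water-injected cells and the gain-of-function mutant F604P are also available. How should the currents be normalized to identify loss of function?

Model answer: The design scores failure at one conventional time, when a slow but competent sample may still resemble a blank. Cancer vaccine screens can lose useful antigens this way, by counting T cells at the antiviral peak, weeks before the antitumor response has grown.

Here even the reference is slow. Wild type gives no detectable current at days 3–5, so the ratios would be noise and harmless variants could appear dead.

Record instead on day 7, when 90 ng of wild type can give measurable current. Subtract the mean of same-age water controls, confirm that wild type clearly exceeds it, and divide by that batch's net wild-type current. F604P can respond to polycystin-1 in the opposite direction from wild type, so use it neither as the reference nor as a background for the variants.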